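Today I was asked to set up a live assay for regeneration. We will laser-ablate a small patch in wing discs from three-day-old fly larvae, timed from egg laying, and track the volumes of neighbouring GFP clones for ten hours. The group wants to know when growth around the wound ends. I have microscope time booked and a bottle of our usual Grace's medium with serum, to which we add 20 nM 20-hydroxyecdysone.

My worry is that fading culture would look just like completed repair. That medium was designed mainly for older discs, and extracellular adenosine may hold back division once the larva's deaminases are gone. I'll add adenosine deaminase to 8.3 ng/ml from dissection, before considering extra hormones. Its support is qualitative, and I can't assume it leaves wound responses unchanged. So I'll run wounded and unwounded siblings with enzyme or vehicle, following hourly volume growth and late mitoses. If the enzyme extends growth, I can't call the earlier stopping time an intrinsic endpoint.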